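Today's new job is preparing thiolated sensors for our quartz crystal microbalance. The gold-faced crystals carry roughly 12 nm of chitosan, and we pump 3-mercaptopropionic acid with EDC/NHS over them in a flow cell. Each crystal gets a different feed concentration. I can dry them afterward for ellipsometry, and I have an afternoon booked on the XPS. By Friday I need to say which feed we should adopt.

The natural first move is to adopt whichever feed leaves the most sulfur. But my electrode binds thiols itself, and nothing anchors the polymer covalently. A concentrated feed might swap chitosan for a layer of thiol on metal, which would look like excellent loading. That mechanism is not firmly established, so I will look for loss on these crystals directly.

I need buffer-only and EDC/NHS-only runs, with every complete feed near pH 6.5 so that acid cannot dissolve the coating. The deciding test is whether a crystal keeps at least the dry thickness of the buffer run, without a rise in Au 4f. Those measurements give the earliest warning. Gold thiolate at 162 eV also disqualifies a feed, but waiting for it would let partly stripped sensors through.

Only passing crystals get a loading score, which is total sulfur times the 164 eV share of the S 2p area. I will recommend the weakest feed on that score's plateau, provided film and thiol are still there after prolonged flow of our running buffer.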